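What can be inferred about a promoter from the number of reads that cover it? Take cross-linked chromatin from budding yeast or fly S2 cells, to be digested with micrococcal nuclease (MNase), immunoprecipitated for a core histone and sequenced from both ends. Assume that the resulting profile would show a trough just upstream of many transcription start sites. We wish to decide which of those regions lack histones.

Coverage arises from DNA that survives digestion, precipitates with a histone and is then counted. Write it as S + N, where S counts fragments under 140 bp and N counts those of 140–200 bp. In both of these cross-linked systems, many promoters with low N yield S after light digestion. A standard window reports only N. Pooling reports (S + N) divided by the library total, in which abundant nucleosomal fragments swamp S. Neither trough therefore implies an absence of histones.

It follows that S needs its own denominator. Confirm that 140 bp lies just below the nucleosome peak, and calculate counts per million (CPM) as local count × 1,000,000 / total for that size class.

Because S fades with digestion, we also need a very light digest, plus one with at least tenfold more enzyme. Plot both classes around start sites for both digests, and seek an S peak inside the N trough.

Absence means something only with adequate sampling. A genome of mappable size G holds about G/170 nucleosomes, so depth is fragment count × 170/G. Go well past 240 overall and 1.3 for light-digest S, where half or more of callable positions are still lost.

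To locate sites, call light-digest S positions having at least five fragments and either no overlapping ordinary nucleosome or fourfold normalized excess over N. Fading then appears as a negative slope of log2(CPM + pseudocount) against log2(MNase concentration). Correct the slopes for GC content using LOESS with span 0.1, and sort the most negative first. With slope and rank each scaled to span 1, retain sites until the smoothed curve's gradient sinks below 1.

A reader asks, "How much can I trust this, and what if I see nothing?"

You can trust a peak as histone-associated DNA in these systems, although relative profiles cannot tell you how much the enzyme destroys. If you see nothing, repeat any digest that was too heavy, recover any discarded short fragments and make up any shortfall in depth. If there is still no peak, use the standard analysis.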